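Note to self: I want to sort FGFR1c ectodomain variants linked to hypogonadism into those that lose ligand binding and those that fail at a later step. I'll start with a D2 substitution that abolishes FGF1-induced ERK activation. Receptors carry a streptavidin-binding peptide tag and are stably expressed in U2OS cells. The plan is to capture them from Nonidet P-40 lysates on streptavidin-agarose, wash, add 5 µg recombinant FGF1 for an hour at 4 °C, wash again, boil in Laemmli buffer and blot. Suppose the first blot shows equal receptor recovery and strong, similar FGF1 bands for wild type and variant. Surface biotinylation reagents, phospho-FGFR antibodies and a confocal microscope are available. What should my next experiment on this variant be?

The variant cannot activate ERK, yet beads carrying it retain as much FGF1 as beads carrying wild type. The natural reading is that binding is intact, so you should move on to surface biotinylation and ask whether the receptor reaches the membrane.

But imagine that you did that work well and later learned that this was a binding mutant all along. What would have fooled you? Unequal loading would not, because receptor recovery matches. Endogenous receptors are an unlikely culprit, since they lack the tag and should be scarce beside your construct. The lysate does include intracellular receptor, but that would conceal a trafficking defect rather than create binding.

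The ligand dose is more troubling. Five micrograms of FGF1 is about 300 picomoles, or roughly 600 nanomolar in half a millilitre. That is far above what cells need to respond, and a considerably weakened receptor could still fill up. Washing might expose faster dissociation, but densely loaded beads encourage rebinding.

The band also need not represent receptor binding. FGF1 could cling to the resin or to heparan sulfate carried over from the lysate, and boiling releases everything. Nothing in your plan measures that background. Saturation and background would each give strong, equal bands, and because D2 contacts both ligand and heparan sulfate, a real binding defect remains quite plausible. Neither microscopy nor a phospho-FGFR blot would settle this.

Your next experiment should therefore be the same pull-down with FGF1 titrated from about one nanomolar to your present dose, comparing wild type and variant at matched receptor recovery. Include one control at every dose, namely beads incubated with parental U2OS lysate. Classify the variant as binding competent only if its signal above that background tracks wild type below saturation. I cannot yet tell which class it belongs in, but I am confident that the first blot is insufficient to place it, and that this comparison should come first.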